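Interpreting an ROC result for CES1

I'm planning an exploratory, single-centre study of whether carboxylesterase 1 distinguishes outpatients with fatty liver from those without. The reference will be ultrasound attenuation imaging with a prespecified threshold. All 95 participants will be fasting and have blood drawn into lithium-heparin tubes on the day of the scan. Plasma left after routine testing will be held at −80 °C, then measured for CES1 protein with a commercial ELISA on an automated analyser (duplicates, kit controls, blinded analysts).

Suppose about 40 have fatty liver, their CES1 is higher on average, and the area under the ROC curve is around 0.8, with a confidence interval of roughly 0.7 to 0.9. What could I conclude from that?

You could conclude that plasma CES1 discriminates moderately well between outpatients with and without ultrasound-defined fatty liver at your centre, and that it merits validation in an independent cohort.

An area of 0.8 means that a randomly chosen patient with fatty liver will have higher CES1 than a randomly chosen patient without it about 80% of the time. Your interval lies well above the chance value of 0.5 and is compatible with anything from fair to very good discrimination. Same-day sampling, a prespecified imaging threshold and blinded measurement all support taking that result at face value.

Heparin plasma might read somewhat differently from serum or EDTA plasma, but the ROC curve depends only on how participants rank. Everyone gives the same sample type, so a common shift or scaling leaves the area unchanged. The anticoagulant would have to affect the two groups differently to create this separation, and there is no good reason to expect that. Report the area with its interval, and describe any cut-off as an exploratory value for lithium-heparin plasma.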